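Whenever you compare adding something with adding nothing, you measure both what makes it special and what it shares with countless other things.

Take beetle larvae that lack an enzyme for breaking down plant cell walls. Feed them that enzyme and more survive. But an unrelated protein gives part of the benefit, probably because it's an easy meal. Catalysis gets too much credit.

Or take yeast with disturbed lipid production, where the membrane-binding protein α-synuclein clusters into dots. That looks distinctive until you send an innocuous fluorescent protein to the same membrane, and it clusters too. The mechanisms differ, but each time a dull substitute reproduces some of the exciting result.

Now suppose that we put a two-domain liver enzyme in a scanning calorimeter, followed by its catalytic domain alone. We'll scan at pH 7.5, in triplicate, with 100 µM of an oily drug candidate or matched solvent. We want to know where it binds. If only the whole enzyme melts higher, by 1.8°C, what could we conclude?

Our candidate stands where the fed enzyme and α-synuclein stood, and the shift replaces survival or dots. Where is the dull substitute? We haven't one. If the second domain weakly accommodates all sorts of molecules, probably on hydrophobic surfaces, we'll announce a drug pocket on no good grounds.

We could conclude only that the effect depends on that domain. With the chaperone Hsp70, a mere detergent can give a 1–2°C rise that truncation abolishes. Results from other laboratories are mixed, and detergents can also depress melting temperatures, so check the size and direction for this enzyme. Scan both constructs with 100 µM CHAPS in the same buffer and solvent. If it imitates the candidate, these scans cannot establish a site. And whatever it does, withhold the assignment until an independent titration, say by surface plasmon resonance, saturates at a sensible number of molecules per protein.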